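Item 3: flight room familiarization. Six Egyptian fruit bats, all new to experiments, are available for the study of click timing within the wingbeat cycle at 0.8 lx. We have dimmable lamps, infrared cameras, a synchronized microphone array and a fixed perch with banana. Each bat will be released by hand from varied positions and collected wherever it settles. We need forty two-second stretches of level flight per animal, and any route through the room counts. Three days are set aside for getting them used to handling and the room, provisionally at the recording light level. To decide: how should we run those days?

What do these bats actually have to learn? They are released by hand, may take any route and are collected wherever they settle. A usable stretch therefore does not depend on finding the perch or landing on it. The three days need only produce animals that tolerate handling and fly readily.

Is 0.8 lx too dim for newcomers? Egyptian fruit bats are nocturnal, see well in low light and also navigate with tongue clicks. This level is brighter than full moonlight, so it should present little difficulty. Starting brighter and dimming gradually might help if they had to learn a particular landing target, but here a bat that ignores the banana still provides data. It would also leave them less time to get used to the recording conditions.

Might they instead come to rely on vision and memory and stop clicking? Their click rate can vary with illumination and familiarity, so some reduction is a risk. However, this species ordinarily keeps echolocating in dim light, and an enclosed room continually presents approaching walls. Varied release points also work against a single memorized route. Familiarizing them in darkness would make the lighting new on the first recording day, just when settled behaviour is wanted.

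Then there is the yield. Forty two-second stretches amount to eighty seconds of level flight per bat, which can be accumulated over repeated releases, with longer flights potentially supplying several. An animal that settles early costs additional releases, but training it to head for the perch could shorten its flights further and add landing approaches, during which both clicking and wingbeats change. The infrared cameras do not depend on the lamps, and the microphones are already synchronized, so the measurement gives no reason to alter the light either.

Run all three days at 0.8 lx, with gentle handling, releases from varied positions and banana available on the perch, just as in the recording sessions.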